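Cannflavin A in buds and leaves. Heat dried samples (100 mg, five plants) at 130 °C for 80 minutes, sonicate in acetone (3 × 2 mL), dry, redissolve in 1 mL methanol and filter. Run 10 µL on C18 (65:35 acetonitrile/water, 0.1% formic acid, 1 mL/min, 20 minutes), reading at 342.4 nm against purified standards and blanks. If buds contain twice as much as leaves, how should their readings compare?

I am comparing two crude extracts, so I first wonder whether something else could sit under the cannflavin A peak. A solvent blank would not reveal that, and buds are especially rich in cannabinoids. However, heating converts most cannabinoid acids to neutral forms, which absorb very little at 342 nm, where this flavone absorbs strongly. Flavonoid glycosides should elute near the solvent front in 65% acetonitrile, cannflavin B should elute earlier than A, and chlorophylls are retained much longer. To pull a true ratio of 2 down to 1.5, a shared background would have to equal the entire leaf signal. I think that is unlikely with this separation, and comparing the peak's spectrum with the standard would help confirm it.

Could the heating or extraction treat the tissues differently? Cannflavin A is not volatile and has no carboxyl group to lose. Some oxidation is possible, but similar fractional losses would cancel in the ratio, and three acetone extractions should recover it well from both tissues.

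I therefore expect the buds to give about twice the cannflavin A peak area of the leaves, at the same retention time, and about twice the calculated content per gram, provided both fall within the calibration range.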